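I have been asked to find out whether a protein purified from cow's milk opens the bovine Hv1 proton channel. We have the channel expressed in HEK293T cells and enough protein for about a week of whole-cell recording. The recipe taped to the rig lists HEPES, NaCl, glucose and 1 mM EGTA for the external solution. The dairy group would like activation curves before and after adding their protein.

The EGTA in that external solution catches my eye. It is there to remove inhibitory zinc, but in HEK293T cells it can itself move Hv1 activation roughly 40 mV negative, leaving even an activator such as albumin with nothing to add. I could spend the whole week recording a false negative.

I will screen in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator or added divalent ions. I cannot assume the bovine channel is masked to the same degree, so I will first compare half-activation voltages in plain bath, protein, 1 mM EGTA, and protein plus EGTA, all at matched pH.

If the protein works only without EGTA, it might be removing zinc, or EGTA might already have saturated gating. To separate these, I will try the bovine equivalent of H140A, which binds zinc poorly. An undiminished response would argue against metal removal. Before claiming binding, I also want S3–S4 loop mutations that alter the response, and FRET with an unrelated protein of similar mass as the negative control.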